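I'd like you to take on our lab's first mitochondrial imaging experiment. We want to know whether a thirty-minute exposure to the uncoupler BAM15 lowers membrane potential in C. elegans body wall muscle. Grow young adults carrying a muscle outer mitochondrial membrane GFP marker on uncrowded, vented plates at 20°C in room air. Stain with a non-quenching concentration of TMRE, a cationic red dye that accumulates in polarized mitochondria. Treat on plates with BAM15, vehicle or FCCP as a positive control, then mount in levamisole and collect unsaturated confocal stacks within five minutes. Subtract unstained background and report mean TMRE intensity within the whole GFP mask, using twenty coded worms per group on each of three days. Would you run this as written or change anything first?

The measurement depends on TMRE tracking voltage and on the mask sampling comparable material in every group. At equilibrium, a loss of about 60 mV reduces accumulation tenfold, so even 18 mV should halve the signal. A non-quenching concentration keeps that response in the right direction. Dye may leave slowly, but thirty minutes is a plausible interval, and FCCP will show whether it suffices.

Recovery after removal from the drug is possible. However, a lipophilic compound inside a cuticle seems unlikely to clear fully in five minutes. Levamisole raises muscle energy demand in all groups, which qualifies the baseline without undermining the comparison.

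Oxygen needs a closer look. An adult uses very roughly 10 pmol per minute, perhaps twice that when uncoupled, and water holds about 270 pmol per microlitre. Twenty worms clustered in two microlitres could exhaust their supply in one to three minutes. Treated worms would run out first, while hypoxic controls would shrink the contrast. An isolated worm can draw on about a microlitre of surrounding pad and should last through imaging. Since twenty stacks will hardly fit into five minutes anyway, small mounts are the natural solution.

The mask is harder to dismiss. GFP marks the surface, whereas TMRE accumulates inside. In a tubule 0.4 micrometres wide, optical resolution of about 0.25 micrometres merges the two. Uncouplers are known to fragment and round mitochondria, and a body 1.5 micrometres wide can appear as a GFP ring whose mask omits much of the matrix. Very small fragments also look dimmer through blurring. The question is whether these effects could imitate uncoupling. Large rings would require marked swelling, which nothing here establishes, and small fragments blur in both channels, so the mask still sits over their dye. Edge effects may shift the mean somewhat, but a loss of 60 mV removes about ninety percent of the accumulated dye. Shape is unlikely to mimic a substantial depolarization. Because an outer membrane marker needs no potential for targeting, the whole mask also retains the dimmest mitochondria, whereas selecting them by shape could discard those most affected.

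Could anything else inside the mask hold dye regardless of voltage? Prolonged oxygen shortage or age might damage mitochondria enough to raise that concern. These are young adults, however, grown uncrowded on vented plates in room air, treated on plates and imaged within five minutes of mounting. They have no such history, so there is no reason to exclude any part of the mitochondrial signal. Unstained worms supply the background, FCCP shows whether the signal can fall, and coding across three days guards against selection and an unusual batch.

The experiment should run as written, with mean TMRE in the whole GFP mask as the readout. Mounting a few separated worms at a time is simply how to meet the five-minute limit.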